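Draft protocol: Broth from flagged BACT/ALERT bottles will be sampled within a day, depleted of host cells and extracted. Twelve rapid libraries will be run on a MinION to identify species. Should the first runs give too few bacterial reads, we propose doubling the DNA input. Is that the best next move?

Comments: Adding more sample also adds more of whatever accompanies it, which can suppress detection further. Concentrated algal medium can likewise give no signal in an enzyme assay for a sugar polymer it contains, possibly because inhibitors are retained too.

Here depletion can leave DNA that kills pores, probably through carryover. Doubling it could hasten failure while you blame scarce bacteria. These cultures are already mostly microbial, and depletion gains only about 1.6-fold, so try this instead.

1. Put 1–1.5 mL of untreated broth through the BiOstic inhibitor-removal kit.
2. Below an A260/230 of 2.2, clean with 1.8× AMPure XP beads, excluding anything still impure.
3. Use 200 ng per barcode on a fresh flow cell.
4. Discard human reads computationally.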